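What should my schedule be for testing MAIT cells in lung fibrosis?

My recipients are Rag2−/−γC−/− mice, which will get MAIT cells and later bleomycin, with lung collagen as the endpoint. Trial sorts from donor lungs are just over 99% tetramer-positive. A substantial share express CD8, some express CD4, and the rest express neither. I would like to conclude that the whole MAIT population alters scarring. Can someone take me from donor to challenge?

Best answer: A simple transfer could credit MAIT cells with scarring caused by conventional T cells. These can rise from under one percent to around ten percent of the graft in a fortnight.

The remedy is a short course of anti-CD4 and anti-CD8. Your staining makes that look self-defeating, but target expression is a poor guide to lasting loss here. Once the graft has expanded, MAIT frequency is only slightly altered and all three subsets remain in roughly wild-type proportions, whereas conventional T cells are undetectable. Why this happens is unknown.

1. Expand lung MAIT cells with your approved bacterial priming protocol, since naive donors have few, and harvest seven days later.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells and record their subset split.
3. Deliver 10^5 cells intravenously to each host.
4. Inject 0.1 mg of each antibody intraperitoneally on day 2 and again on day 5 or 6. Give no further doses.
5. Hold the bleomycin until at least two weeks after transfer.
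6. Include hosts given antibody without cells, because collagen needs its own control for antibody effects.
7. Analyse CD4+, CD8+ and double-negative MAIT cells, and attribute any effect to a mixed graft.

Before committing the full cohort, run a few recipients with and without treatment. Tetramer-negative T cells should vanish from the treated mice. Obtain absolute MAIT counts, since removing contaminants raises the MAIT percentage even if their number stays the same. Compare the subsets with both the input and the untreated mice. Should CD4 or CD8 seem absent, check whether residual antibody is blocking your stain.

Support for subset preservation is limited and descriptive, so a modest shift or temporary dip remains possible. Repeat the pilot if you change clones, increase or prolong dosing, sample earlier, or use other tissues or hosts with their own lymphocytes.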